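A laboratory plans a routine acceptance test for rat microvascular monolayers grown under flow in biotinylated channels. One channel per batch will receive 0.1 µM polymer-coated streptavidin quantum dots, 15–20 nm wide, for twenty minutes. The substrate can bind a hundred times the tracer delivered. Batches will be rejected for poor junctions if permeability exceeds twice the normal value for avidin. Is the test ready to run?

Saturation of the substrate is the obvious concern, but a hundredfold reserve disposes of it. The weaker point is that a limit set with a small probe is being applied to a large one. This looks lenient, yet a barrier's gaps hold back only what has to pass through them. A probe that travels another way can arrive quickly however tight they are.

Here the gaps are junctions, and the dots appear to bypass them through the cell bodies, possibly helped by their coating. Their apparent permeability in resting cultures of this kind is about four times that of avidin, so sound batches would be discarded.

Size predicts permeability only within a shared route, and the test therefore needs a junctional tracer. Substitute 0.1 µM FITC-avidin in 1% albumin, image every two minutes after a brief flush, and calculate permeability from the slope. Judge that value against the avidin limit. Finish the test channel with 10 nM platelet-activating factor, which should bring out deposits along the cell borders.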